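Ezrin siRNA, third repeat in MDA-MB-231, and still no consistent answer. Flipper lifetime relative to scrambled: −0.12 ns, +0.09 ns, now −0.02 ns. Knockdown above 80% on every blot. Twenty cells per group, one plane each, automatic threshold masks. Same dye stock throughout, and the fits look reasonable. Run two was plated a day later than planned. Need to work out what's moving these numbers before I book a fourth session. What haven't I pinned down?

My best bet is that I haven't pinned down which membrane I'm measuring. Knockdown, dye stock and fits look sound, so these are my suspects, likeliest first.

- The plane and mask could be changing the mix of pixels. On glass, adhered membrane reads roughly 0.25 ns lower than free membrane, and the outer 1 to 2 µm of a basal image reads high, probably because it includes both. Ruffles also read differently, and thresholding admits bright endosomes with short lifetimes. Ezrin loss can also change cell shape, and with it the share of rim pixels. I'll fix the height relative to the coverslip reflection, use focus lock and mask only plasma membrane, trimming 2 to 3 µm from the edge of basal masks.
- Cell density affects lipid packing, and the late plating gave my only positive result. I'll fix seeding density and timing, for example replating 48 hours after transfection and imaging isolated cells at 72 hours.
- Dye timing and temperature could bias whichever dish goes second. I'll stagger staining (1 µM for 15 minutes in identical medium), warm the stage for an hour, alternate the order and finish each dish within 30 minutes.
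- There may be little effect to find. My runs average −0.02 ns with a standard deviation of about 0.1 ns, which fits zero but doesn't exclude a modest change.

Before booking, I'll reanalyse the existing files blind, with these membrane-only masks and comparable planes. If the runs converge, sampling was the problem. I'll also plot lifetime against acquisition time and number of neighbours, which should expose timing and density effects. Comparing the three scrambled means will show whether the control itself is wandering.

If I then run a fourth session, I'll include two independently stained scrambled dishes to measure dish-to-dish noise, and finish with a hypertonic sucrose shock, which should clearly shorten the lifetime. Each session counts as one replicate, so extra cells alone won't settle this.

If the scrambled dishes agree, sucrose works and the knockdown stays near zero over three standardised runs, I'll report no detectable Flipper change. Tether pulling would then be my fallback, since it is more directly sensitive to the membrane-cortex attachment that ezrin provides.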